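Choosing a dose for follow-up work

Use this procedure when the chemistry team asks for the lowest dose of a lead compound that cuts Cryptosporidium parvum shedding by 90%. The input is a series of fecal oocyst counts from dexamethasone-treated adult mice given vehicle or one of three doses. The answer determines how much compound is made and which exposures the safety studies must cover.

1. Keep four mice per cage in every arm. Each dose is judged against vehicle, and housing mice alone can cut output severalfold or far more, leaving nearly half undetectable. A 90% drop may then be unmeasurable.

2. Allocate doses randomly to whole cages within a shipment, because cagemates are not independent and microbiota differ between lots.

3. Size the arms from an identically housed pilot, since the housing effect's magnitude is uncertain and its influence on drug response is untested. Multiply the independent sample size by 1 + 3ρ, trying several within-cage correlations ρ.

4. Sample every marked mouse repeatedly, using about ten minutes in a clean beaker. This identifies pellets without prolonged isolation.

5. Fit dose against each mouse's log(mean count + 1), with a random cage effect. Retain nonshedders, because dropping them biases the curve.

6. Release a dose only if controls reached their planned shedding and quantitative PCR supports a subset of counts, negatives included. Attach housing records, with deaths and separations, so others can judge the baseline.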